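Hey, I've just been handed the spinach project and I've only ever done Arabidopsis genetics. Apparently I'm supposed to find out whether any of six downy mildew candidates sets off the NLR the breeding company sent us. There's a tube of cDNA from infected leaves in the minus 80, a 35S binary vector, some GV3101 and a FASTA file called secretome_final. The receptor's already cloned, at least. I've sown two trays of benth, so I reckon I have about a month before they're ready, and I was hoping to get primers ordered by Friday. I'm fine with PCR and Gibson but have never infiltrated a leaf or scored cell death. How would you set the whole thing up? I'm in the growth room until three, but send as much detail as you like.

Clone each candidate with and without its signal peptide, as either form alone might miss a hit, then co-infiltrate with the NLR and look for receptor-dependent death.

1. Before ordering primers, run the six through SignalP and PrediSi, as the FASTA probably contains full precursors and the NLR is intracellular. If it's protein sequence, get the complete coding sequences too.
2. Amplify each whole ORF, and also from just after the cleavage site through the stop codon, adding an ATG. If predictors disagree or the signal peptide exceeds about 30 residues, add cuts five or six residues apart from near 20, since overtrimming can abolish recognition. Use 20 to 25 bp Gibson overlaps. Leave them untagged, sequence them and transform GV3101. Check the NLR is in a binary vector too.
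3. Grow overnights at 28 °C and resuspend in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Mix to OD600 0.4 per strain and rest for two hours.
4. At four to five weeks, gently infiltrate leaf undersides with a needleless syringe and outline the patches. Practise with water first.
5. Test each construct with NLR and with empty vector. Include NLR plus empty vector, GFP and a borrowed positive such as INF1. Use six plants and three runs, sowing weekly.
6. Photograph on days two to five. A hit collapses and browns only with both partners, even if just one version does it.

If the NLR kills alone, lower its OD to 0.1. If nothing responds, blot tagged versions, then try spinach carrying the receptor, since benth may lack a partner it needs.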